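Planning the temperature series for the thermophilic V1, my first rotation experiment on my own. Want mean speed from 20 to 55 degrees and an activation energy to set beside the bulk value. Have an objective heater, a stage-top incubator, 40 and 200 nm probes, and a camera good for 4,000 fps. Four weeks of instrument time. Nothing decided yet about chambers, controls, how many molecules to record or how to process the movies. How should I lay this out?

I'd use the 40 nm probes at 20, 27, 34, 41, 48 and 55 °C. Drag on the 200 nm probes can distort the activation energy, so keep those for practice.

1. Spend week one on calibration. Use both heaters, check the objective's temperature limit, and measure inside a chamber with a fine thermocouple. Use sealed flow cells, with Ni-NTA glass if your enzyme is His-tagged, and confirm that nothing rotates without ATP.
2. Start with 4 mM ATP and 6 mM magnesium chloride, setting the pH at each temperature. Double the ATP at both extremes to confirm saturation. Use a thermostable regenerating system or flush in fresh ATP often.
3. In weeks two and three, record at least 15 to 20 molecules per temperature across three chambers, shuffling the temperature order. Take 10 to 20 seconds at 4,000 fps, soon after adding ATP, because V1 lapses into ADP inhibition.
4. Track centroids of all single probes, since keeping only clear circles may favor slow ones. Noisy angle traces lose turns, so use the power spectrum of x + iy, taking running stretches with one fixed pause rule. Accept probes whose forward bias exceeds the no-ATP controls, and read speed from the peak of forward minus reverse power. Compare clear circles with the rest to see whether selection matters for your V1. Average by molecule, and check that you have ten or more frames per turn at 55 °C.
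5. Plot ln(speed) against inverse absolute temperature and multiply the slope by minus R. Compare with initial bulk rates in the same buffer, remembering that those include inhibited molecules.

Keep week four for repeats. If 55 °C proves unstable, 20 to 48 still gives a good slope.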